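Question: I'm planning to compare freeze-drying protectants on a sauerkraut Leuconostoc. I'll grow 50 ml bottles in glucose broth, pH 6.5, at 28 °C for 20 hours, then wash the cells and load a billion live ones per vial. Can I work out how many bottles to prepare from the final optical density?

Best answer: Nothing clears the products from those bottles, and retained products often impair whatever made them. Nickel-based glucose electrodes can lose signal over successive scans, possibly because spent sugar stays stuck to them. Your cells will be steeping in fermentation acid. If it kills some, optical density will still count them, and you'll prepare too few bottles.

Settle the starting pH first. Haemophilus influenzae thrives in supplemented brain-heart infusion begun at pH 9.0, with about fourfold more survivors at 18 hours than from 7.5. That's only a lead for Leuconostoc, whose alkali tolerance may be lower. Try 6.5, 7.5, 8.5 and 9.0 with equal inocula on three days, plate at 20 hours, and calculate bottle numbers from the best viable count.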